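Have you ever wondered why screens for yeast size control turn up so many slow growers? They often score the volume a newborn cell adds before committing to division. A slow cell adds less in the same time, and so appears to have hurried. Timing cells of equal birth size avoids the mistake.

I mention it because any number fed by two quantities can be credited to the wrong one, and your proposal brought it to mind.

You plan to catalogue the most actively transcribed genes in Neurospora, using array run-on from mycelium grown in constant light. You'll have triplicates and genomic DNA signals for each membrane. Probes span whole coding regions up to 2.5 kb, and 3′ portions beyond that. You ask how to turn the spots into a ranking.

Your genes vary in length as those mutants vary in growth rate, and if length feeds the signal, it will help write your catalogue. It does on a budding yeast array. There, even after division by genomic DNA, longer ORFs lose run-on signal faster than they lose Pol II ChIP signal. I suspect your list would be crowded with short genes, though that needs testing in your fungus.

Unlike the size screeners, you can't just switch measures, because ChIP also counts inactive polymerases. Borrow only its trend. Collect coding-region ChIP from identically grown mycelium, normalize the run-on to genomic DNA, and express both as z-scores of log2 signal. Fit lowess curves against length separately below and above 2.5 kb, beginning with a 20% span. If the assays agree, leave the data alone. If they diverge, closing the step between probe designs won't suffice. Calculate run-on curve minus ChIP curve at every gene's length, and deduct it from that gene's run-on score.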